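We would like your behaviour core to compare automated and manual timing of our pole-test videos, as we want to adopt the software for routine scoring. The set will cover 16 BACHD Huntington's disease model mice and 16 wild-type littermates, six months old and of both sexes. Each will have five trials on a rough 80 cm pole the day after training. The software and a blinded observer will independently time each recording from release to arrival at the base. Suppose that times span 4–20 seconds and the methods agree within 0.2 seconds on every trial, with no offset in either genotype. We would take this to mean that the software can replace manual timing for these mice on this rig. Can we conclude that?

If the software can do the observer's job, we should see close agreement on fast and slow trials in both genotypes, which is what you describe. So could we get that result from software that isn't a fit replacement?

A good correlation can hide sizeable errors, but you would have absolute agreement on all 160 trials. With times running from 4 to 20 seconds, the software couldn't manage that by returning something near the average. The observer is blinded and the timings are independent, so neither method is borrowing the other's answer.

I'd wonder about the BACHD mice, which tend to be heavier and may move differently, so that a tracker could register their arrival early or late. But that would appear as an offset in that genotype, and there would be none. Trouble with one sex, or with an occasional awkward descent in the set, would likewise break the trial-by-trial agreement.

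Could both methods be wrong together? A mouse might pause or slide, and then time to the base would be an imperfect measure of coordination. Body weight or motivation could affect it too. Those points bear on what a genotype difference means, but they apply equally to manual scoring, and your claim is only that the software gives the same release-to-base time. Sharing a recording is no problem either, since manual timing of those videos is exactly what you want to replace.

Then there's whether 0.2 seconds is close enough. At worst it is 5% of the fastest trial and 1% of the slowest, which is small against a 16-second spread, particularly with no systematic bias. The five trials per mouse aren't independent, but you would still have 32 animals without a single larger disagreement, and you are limiting the conclusion to these mice on this rig.

So yes, you could conclude that. Let's run the comparison as planned, and if the results come out as you describe, adopt the software for routine scoring.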